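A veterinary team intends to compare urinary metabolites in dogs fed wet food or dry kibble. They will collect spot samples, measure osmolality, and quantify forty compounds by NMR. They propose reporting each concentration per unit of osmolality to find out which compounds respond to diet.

Dividing by osmolality corrects only readings that dilute along with the urine.

What if wet food halves osmolality while a reading stays constant? That compound falsely appears doubled.

How can the team tell whether this affects dogs? They should inspect weak peaks and graph raw concentration against osmolality on log scales, overall and by diet. A slope around one supports dividing, while a narrow, horizontal band needs investigation.

Should flat compounds go? Exclusion is worth trying for flat or broadly unquantifiable ones, but real increases can also look flat. The team should serially dilute pooled dog urine first, and hold any compound that dilutes correctly for further review.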